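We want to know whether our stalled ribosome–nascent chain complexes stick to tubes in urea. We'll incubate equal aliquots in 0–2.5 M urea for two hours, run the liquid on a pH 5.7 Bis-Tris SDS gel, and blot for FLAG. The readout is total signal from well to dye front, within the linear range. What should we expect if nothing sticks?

You are comparing a two-part molecule across different pretreatments, and such a molecule can migrate differently afterwards, even on a denaturing gel. Here, peptidyl-tRNA can run faster after intermediate urea concentrations. The reason is unknown, but the effect depends on the tRNA, since RNase A abolishes it. It misleads people who take the lower position for cleavage or unfolding, or who measure at one height and miss part of the band.

To cause either error, though, it needs a readout that depends on position. Yours adds up the entire lane, so a band that dips is counted just the same. If nothing sticks, expect equal totals within your usual blotting scatter, whether or not the bands line up. Run the series as planned, and compare each total with the urea-free lane.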